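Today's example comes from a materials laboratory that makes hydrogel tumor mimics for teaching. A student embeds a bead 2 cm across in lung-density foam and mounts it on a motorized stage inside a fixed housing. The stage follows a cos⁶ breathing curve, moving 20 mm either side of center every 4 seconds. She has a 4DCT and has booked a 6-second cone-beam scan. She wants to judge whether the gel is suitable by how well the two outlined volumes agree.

What should she expect from a perfectly good gel? Start with the bead at rest, V = πd³/6, which is 4.2 cc. Add πd²A/2 for an amplitude A of 2 cm, and you have nearly 17 cc. Her 4DCT maximum intensity projection should be close to that.

Many of you will guess that the fast scan gives a little less. After all, it covers more than one breath. But she should expect about 5 cc, only a third or so of the envelope. The bead waits at exhale and darts through inhale. A scanner needs views from many directions to build an object, and those fleeting positions supply so few that they come out as dim smears. She could reject a good material because of its motion.

Here is the point to remember: the volume falls off a cliff. Up to 10 mm amplitude, you get essentially everything. At 15 mm and beyond, you get about 1.2 times the resting bead. In between, you have to measure, because you cannot interpolate across a cliff.

Could she reconstruct differently? That will not restore it, and metal artifact reduction can move the cliff down to 10 mm. Could she slow the cycle to 8 seconds? That fails too, and she would need repeated scans because each catches only part of a breath. The waveform does matter. Sinusoidal or hysteresis motion leaves around four fifths at 15 mm.

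So have her outline everything at −600 HU, delete artifacts by hand in the same lung window, and register on the housing. Dice near 0.8 suggests a full envelope, while a half or lower suggests collapse. Brightness is no reassurance, since the remnant can be 100–200 HU denser than the full envelope on averaged 4DCT.

Then have her judge the gel on a 60-second scan. Our numbers cover just one target size and scanner model under regular motion, so each new bead size needs its own amplitude sweep.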